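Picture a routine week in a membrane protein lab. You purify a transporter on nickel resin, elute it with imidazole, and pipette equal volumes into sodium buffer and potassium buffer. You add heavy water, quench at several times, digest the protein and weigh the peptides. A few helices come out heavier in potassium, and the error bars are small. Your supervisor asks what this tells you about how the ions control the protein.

Before you answer, remember that you also pipetted imidazole. Most of you will say that it is on both sides of the subtraction. But we subtract the protein's responses, and two states of a protein can respond differently to one dose.

The human serotonin transporter is the example to remember. With sodium, imidazole does little to its exchange. With potassium, it can push exchange up, including in transmembrane helix 10 and in helix 12 with the C-terminal helix. It can thus imitate flexibility, inflate a real change or hide protection. Small error bars cannot warn you, because every replicate shares the problem.

So what do you do? First, find out how much came along. Divide the eluate concentration by the overall dilution, once for equilibration and once for labeling. Repeat that for sodium, which may have followed the protein into your potassium tube.

Second, get the imidazole out by dialysis or gel filtration into each buffer. Keep the detergent and lipids the same, and show that the protein still binds ligand.

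Third, and this matters most, test both states. Run sodium and potassium, each with and without imidazole put back at the levels you calculated, all at one pH.

Fourth, take potassium uptake minus sodium uptake for every peptide and time. That difference with imidazole, less the difference without it, is the bias. For independent samples, its standard error is the square root of the sum of four s²/n terms, where s is each condition's standard deviation and n is its number of replicates.

Fifth, weigh the effects against your own noise, preferably over successive times. A two-state comparison typically resolves roughly 0.3 to 0.5 deuterons.

Finally, tell your supervisor that the ions account for whatever remains without imidazole. Our knowledge here rests on one protein in detergent, with no established mechanism. If your controls show no effect in either state, you may keep diluting.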